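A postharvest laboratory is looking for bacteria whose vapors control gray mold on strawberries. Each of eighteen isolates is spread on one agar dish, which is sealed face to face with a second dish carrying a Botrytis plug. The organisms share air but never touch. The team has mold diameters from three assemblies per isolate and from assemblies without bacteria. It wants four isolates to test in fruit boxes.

**1. The usual approach ranks isolates by mold diameter, which confuses stalled growth with death. Why?**

Diameter records only past expansion. A stalled colony may resume growing once the vapor disperses, whereas a wider one may have died late in the exposure.

**2. What measurement separates these outcomes?**

Transfer matching mold plugs from the same position in every assembly, controls and weak inhibitors included, to fresh agar in clean air. Once control plugs are growing well, divide each plug's outgrowth by the control outgrowth and multiply by 100. A vitality near 100 means the effect was reversible, and zero suggests killing. Confirm that replicates agree and that whatever grew is Botrytis.

**3. How should the four be chosen?**

Use at least two Botrytis strains, because one may survive what kills another. Add a non-antagonistic bacterium, since merely sharing a sealed space can slow the mold. Prefer safe isolates that largely prevent one strain's recovery and inhibit the other more than this control does. Include a strong reversible inhibitor too, as only fruit tests can show which type protects better.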